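A quartz crystal microbalance is meant to characterise particles by how they alter a sensor's vibration. Energy loss is divided by frequency shift to correct for the amount bound. For tethered particles, however, the signals grow at different rates, so identical particles score differently at different coverages. Any ratio whose terms respond unequally to a background condition depends on that condition.

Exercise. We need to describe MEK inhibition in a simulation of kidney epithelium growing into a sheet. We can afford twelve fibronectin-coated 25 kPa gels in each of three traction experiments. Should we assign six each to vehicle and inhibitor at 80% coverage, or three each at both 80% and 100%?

Solution. The first design assumes that one treated-to-control ratio holds throughout growth. Treated traction corresponds to energy loss, control traction to frequency shift, and confluence to particle coverage. Limited evidence shows that controls can weaken nearly threefold on closure, for unknown reasons, while inhibited cells remain in between. A simulation calibrated at 80% could therefore give the drug's effect the wrong sign in finished sheets. Unlike the sensor, the cells have no established curve to correct by.

Choose the second design, since only it can detect a reversal. Adjust seeding so that all four conditions are ready together. Calculate ln(treated/control) at each coverage, estimate the difference with a confidence interval across experiments, and give the simulation each group's absolute tractions so that the correct group changes.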